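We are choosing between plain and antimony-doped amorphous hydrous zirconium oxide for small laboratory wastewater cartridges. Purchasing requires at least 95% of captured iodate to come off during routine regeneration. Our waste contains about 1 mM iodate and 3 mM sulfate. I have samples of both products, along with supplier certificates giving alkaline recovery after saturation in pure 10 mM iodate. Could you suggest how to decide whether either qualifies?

Qualify both in your wastewater. Concentrated iodate without competitors typically leaves a tenth to a fifth unstripped, so the certificates could make you reject two suitable products. That residue carries over neither as a percentage nor per gram. Feeds like yours usually give lower capacity and almost complete release. Sulfate may block the resistant sites, though this remains uncertain.

1. Run wastewater at its usual pH through fresh beds until outlet iodate stabilises at the inlet level.
2. Total the inlet-minus-outlet concentration times the volume of each fraction, counting negative values, to obtain the amount captured.
3. Rinse briefly, strip exhaustively with 0.1 M NaOH, and divide the amount released by that total.
4. Check deficits against iodine on the solid. Measure iodide too for the doped product, because antimony(III) reduces some iodate.
5. Rinse, apply 0.1 M HCl until effluent pH equals inlet pH, and repeat several times.

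Record the first cycle separately, since it can be lower, and apply your 95% requirement to the later ones.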